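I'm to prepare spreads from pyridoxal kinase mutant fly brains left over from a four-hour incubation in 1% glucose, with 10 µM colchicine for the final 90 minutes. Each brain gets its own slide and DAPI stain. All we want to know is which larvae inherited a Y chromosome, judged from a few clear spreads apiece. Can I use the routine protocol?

The condition being studied here can undermine the step that makes cells readable, and that usually threatens the yield. Indeed, about 40% of mitotic cells in these sugar-treated mutants keep their spindles through colchicine. For a large breakage survey I'd include 1.7 mM tyrosine to halve that.

But poor arrest can only change my answer if it depends on how many cells arrest, or which ones. An inherited Y is there in arrested and escaping cells alike, and I need only a few of the majority that lose their spindles. I'll swell, fix and stain as usual, and call each larva from its clearest intact spreads.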